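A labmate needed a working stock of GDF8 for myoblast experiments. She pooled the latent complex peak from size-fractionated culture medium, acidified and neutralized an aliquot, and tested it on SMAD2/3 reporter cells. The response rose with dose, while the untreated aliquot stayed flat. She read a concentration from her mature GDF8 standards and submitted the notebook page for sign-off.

She should remeasure with and without 100 nM GASP1, a selective antagonist, and claim only the blocked portion. A latent host factor awakened by acid could reproduce every observation on her page.

Using non-saturating doses, she should convert signals to GDF8 equivalents, take the difference between paired wells and correct for dilution. GASP1 must fully inhibit a similar dose of standard. An empty-vector preparation, purified and acidified identically, should account for the remainder. Sign-off should also wait until reporters expressing the protease TLL2 show GASP1-sensitive activation of her unacidified stock.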